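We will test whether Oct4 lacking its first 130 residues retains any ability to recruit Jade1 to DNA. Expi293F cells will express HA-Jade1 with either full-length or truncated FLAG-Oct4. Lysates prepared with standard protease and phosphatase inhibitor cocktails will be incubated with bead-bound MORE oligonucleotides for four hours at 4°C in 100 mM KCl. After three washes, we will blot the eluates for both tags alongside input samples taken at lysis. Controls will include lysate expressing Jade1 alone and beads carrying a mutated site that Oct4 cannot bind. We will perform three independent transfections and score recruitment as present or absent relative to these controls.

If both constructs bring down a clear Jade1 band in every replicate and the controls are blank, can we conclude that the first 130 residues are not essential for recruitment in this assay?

Jade1 could reach these beads without Oct4, since it belongs to a chromatin-binding complex and the lysate contains other proteins that bind DNA. The MORE sequence is also a good site for Oct1, which Expi293F cells make themselves. However, either route should give a band in the lysate expressing Jade1 alone, and you stipulate that this lane is blank. The mutated site covers a different possibility, that overexpressed or poorly folded Oct4 sticks to the beads and drags Jade1 along. With both controls blank, recovery depends on the added Oct4 and on its recognition sequence.

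Because the MORE holds two POU proteins, I also considered whether an intact partner could supply the missing region. The two Oct4 constructs are expressed separately, and these cells are not expected to make appreciable Oct4 of their own. A mixed dimer with Oct1 is conceivable, but Oct1 does not recruit detectably by itself, and the deleted Oct4 residues would still be dispensable under your conditions. The FLAG tag adds a small acidic patch to both constructs, but nothing here suggests that so short a peptide would replace a specific binding surface, and I regard that as remote.

Four hours in lysate at modest salt allows complexes to form after lysis and may let a weakened interaction accumulate. The phosphatase inhibitors may likewise preserve a modification state that is brief in living cells. These would matter if you were claiming equal affinity or recruitment on chromatin, but you are asking whether any ability remains in this assay. Similarly, inputs taken at lysis would miss degradation during the incubation, which could make an absent band hard to interpret. Degradation cannot restore residues that were never encoded, so it does not threaten a positive result with the truncation.

Yes, a clear band in all three transfections with blank controls would support the conclusion that the first 130 residues are not essential for recruitment in this assay. I am confident in that reading as you have worded it, and you should go ahead as planned.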